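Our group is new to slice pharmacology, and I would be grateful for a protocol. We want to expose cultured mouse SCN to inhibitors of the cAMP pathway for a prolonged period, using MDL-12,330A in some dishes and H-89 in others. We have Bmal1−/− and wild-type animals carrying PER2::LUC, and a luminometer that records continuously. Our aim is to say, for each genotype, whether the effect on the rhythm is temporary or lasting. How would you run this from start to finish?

The two genotypes recover on different schedules after chronic exposure to these drugs. Wild-type rhythms reappear immediately after one washout, and Bmal1−/− rhythms usually reappear only after a second. That has been seen qualitatively, without a tally of how many slices recover, but you should build your protocol around it. If you stop once the wild types look healthy, a mutant that is still able to restart will look lastingly suppressed.

First, set the slices on membrane inserts in 1.2 ml of recording medium containing 0.1 mM luciferin, at 36 °C. Record baselines for both genotypes, and assign vehicle controls.

Second, change the medium to one containing 1 µM MDL-12,330A, 10 µM H-89 or vehicle, and do not disturb the dishes during treatment. Expect the mutants to lose their rhythms straight away and the wild types to damp with prolonged exposure.

Third, move each membrane to a new dish of fresh medium without drug, and carry on recording.

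Fourth, and most important, do that transfer again for every mutant that stays arrhythmic. The best timing has not been worked out, so I would try three to seven days between transfers and a week of recording after the second. We cannot yet say whether the extra wash or the extra time brings them back, and this schedule works in either case.

Fifth, fit each trace's baseline and locate recurring peaks individually. Do not insist on a stable daily period, since untreated mutants average roughly 18 hours between peaks, with a wide spread.

Make up enough medium now for two washouts of every mutant, and reserve the luminometer for two weeks after treatment. Expect the silent mutants usually to restart in the second recording period, and report the effect as temporary in each slice that does.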